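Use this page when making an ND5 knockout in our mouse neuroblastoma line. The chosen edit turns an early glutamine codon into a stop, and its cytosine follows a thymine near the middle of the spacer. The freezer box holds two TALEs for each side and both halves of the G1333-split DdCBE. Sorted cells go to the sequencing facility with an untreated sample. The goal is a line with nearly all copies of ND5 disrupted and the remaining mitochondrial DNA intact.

Most people would first attach the halves whichever way is convenient and express them strongly. That risks weak editing at the target and unwanted editing elsewhere.

1. Mark the target as a light-strand cytosine, because glutamine conversion edits the coding strand.
2. Put G1333-C on the heavy-strand TALEs and G1333-N on the light-strand TALEs. This choice matters most, because editing favours the strand opposite the one recognized by the G1333-C monomer.
3. Sequence this arrangement and its reverse a week after transfection, because evidence for light-strand targets is sparse.
4. Screen all four pairings in the winning orientation across the mitochondrial genome. Penalize off-target sites above 5% heteroplasmy, since active pairs are often less precise.
5. Divide mean non-target C-to-T frequency by the untreated mean to expose scattered, low-level editing.
6. If the ratio is high, add a 3′ hammerhead ribozyme, T2A linkage or both, because reduced expression can restore background levels. Cloning both halves together may need bacterial DddIA.
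7. Recheck ND5 editing, which may decline, and allow about four rounds or more to approach homoplasmy.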